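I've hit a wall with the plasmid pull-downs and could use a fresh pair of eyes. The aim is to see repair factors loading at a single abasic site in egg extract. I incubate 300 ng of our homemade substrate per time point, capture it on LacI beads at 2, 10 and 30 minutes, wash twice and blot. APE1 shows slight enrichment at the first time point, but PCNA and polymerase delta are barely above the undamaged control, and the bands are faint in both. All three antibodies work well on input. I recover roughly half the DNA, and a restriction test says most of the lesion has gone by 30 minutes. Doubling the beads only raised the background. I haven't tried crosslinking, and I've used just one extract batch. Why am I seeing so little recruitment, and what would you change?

Most likely, repair is working and you're missing a brief, sparsely occupied intermediate. The lesion disappears and APE1 appears early, but filling a few nucleotides takes very little time. For a 3 kb plasmid, you recover only about 75 fmol of DNA, and just a small fraction will carry polymerase at any moment.

Your substrate may make this worse. A plasmid sealed by ligation is relaxed, and in egg extract that favors patches of just one or two nucleotides, whereas negative supercoiling favors longer ones despite the extract's topoisomerases. Longer patches may retain more PCNA and polymerase delta, though that is uncertain, so compare both forms. Treat half of each plasmid with gyrase and ATP for about three hours at 37 °C, mock-treat the rest, repurify, and confirm supercoiling on a gel without ethidium.

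The next possibility is that repair hardly needs PCNA or polymerase delta. A natural abasic site can be handled by polymerase beta through short-patch repair. A tetrahydrofuran site resists its lyase activity and favors the PCNA-dependent route, so switch to that if you aren't already using it. Beyond that, proteins may be lost during washing, or stray nicks may load PCNA on your control. Prepare both plasmids identically and check that they are covalently closed.

I'd first run repair alone on both forms at 0, 1, 2, 5, 10 and 20 minutes, following incision and resealing on an ethidium gel. Check that your restriction test reports restored cutting, since loss of APE1 sensitivity or altered digestion needn't mean complete repair. Then concentrate the pull-downs where nicked DNA peaks, using the original bead amount, about 1 µg of plasmid if the extract tolerates it, and quick, cold washes. Blot for polymerase beta too.

In that experiment, include a gapped plasmid as a positive control, and run each substrate with and without aphidicolin at about 50 to 100 µM to slow polymerase delta and prolong PCNA residence. If aphidicolin reveals lesion-specific recruitment, the intermediate was too brief. If only the gapped plasmid recruits and lesion repair continues, suspect short-patch repair, which a less GC-rich sequence 3′ of the lesion may shift toward longer patches. If even the gapped plasmid fails, work on capture, trying 0.1 to 0.5% formaldehyde for five minutes followed by a glycine quench, and checking that DNA recovery holds.

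I'd change extract only if that control still fails. If one lesion remains below detection, use several well-spaced sites, or test PCNA dependence directly by inhibiting repair with a p21 PIP-box peptide.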